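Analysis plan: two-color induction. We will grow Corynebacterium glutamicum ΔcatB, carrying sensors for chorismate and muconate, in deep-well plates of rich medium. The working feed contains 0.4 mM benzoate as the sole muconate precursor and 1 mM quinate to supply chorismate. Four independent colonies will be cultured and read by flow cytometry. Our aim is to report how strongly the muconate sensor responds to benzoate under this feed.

We predict that quinate will amplify this response, although it cannot become muconate and a quinate-only control will look blank. Each colony will therefore receive no precursor, benzoate, quinate and both. From the muconate-channel means, we will compute E = (F_both − F_quinate)/(F_benzoate − F_none), declaring enhancement if its confidence interval across colonies lies above 1. Lowering quinate is no safeguard, because 0.1 mM suffices. We will repeat all four conditions in ΔqsuB, where blocking quinate's route to protocatechuate should abolish enhancement. Conclusions will concern fluorescence only, since production requires chemical measurement.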